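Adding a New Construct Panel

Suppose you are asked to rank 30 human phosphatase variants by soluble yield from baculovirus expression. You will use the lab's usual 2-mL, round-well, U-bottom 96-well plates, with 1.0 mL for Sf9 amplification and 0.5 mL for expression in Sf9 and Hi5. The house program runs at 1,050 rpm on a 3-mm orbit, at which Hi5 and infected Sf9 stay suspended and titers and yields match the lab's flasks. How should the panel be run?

1. Use the house program unchanged. In plates of this shape on a 3-mm orbit, speeds under 1,200 rpm can allow Hi5 and enlarged, infected Sf9 to sink, which matters when a setting has been chosen on healthy Sf9 alone. This program already suspends both kinds of cell and delivers flask-level titers and yields. It needs neither an increase nor a fresh speed comparison.

2. Begin with healthy, log-phase cells, and mix the reservoir as you dispense. Equal starting cultures keep differences in cell number from being mistaken for differences between variants.

3. Amplify the viruses in 1.0 mL of Sf9 with the usual breathable seal, temperature and humidity. Keeping the routine conditions lets you rely on the program's established performance.

4. Inspect the fluorescent infection marker, if the vector has one. An occasional weak well is no reason to change speed, because uneven infection also occurs at 1,200 rpm. A second amplification can even out the visible differences.

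5. Infect triplicate 0.5-mL cultures of each line. Scatter the replicates across the plate so that position is not tied to variant, and use the spare wells for wild-type and uninfected controls, which supply a reference and a background.

6. Harvest all wells at the same time after infection. Product accumulates and can degrade, so unequal timing would distort the order.

7. Lyse, clarify and purify equal volumes, then measure the product against a common standard. Identical handling makes the soluble yields comparable.

8. Average the replicates and express each variant relative to wild type within its own cell line, since the hosts may differ in overall output. Report that ranking and send the best variants to flask production.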